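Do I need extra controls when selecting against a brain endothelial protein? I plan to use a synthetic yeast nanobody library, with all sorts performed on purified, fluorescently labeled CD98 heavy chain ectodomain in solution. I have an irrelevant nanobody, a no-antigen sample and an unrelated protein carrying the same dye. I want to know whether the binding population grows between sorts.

Those controls are enough. Extra care is needed when pools selected on tissue membranes go onto cells. Immune lamprey libraries against brain microvessel membranes, for instance, can initially favor decellularized matrix over cells about threefold, unnoticed by an irrelevant-clone control.

You are selecting solely on purified protein in solution, so there is no matrix or decellularized plate to capture anything, and no reason for matrix subtraction. Gate against your negative samples, use the unrelated protein to watch for dye binders, and follow the antigen-positive share of displaying yeast. Go ahead and sort as planned.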